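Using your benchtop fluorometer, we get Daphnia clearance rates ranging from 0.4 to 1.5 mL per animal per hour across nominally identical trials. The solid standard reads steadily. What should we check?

Check first whether fluorescence per algal cell is changing. The steady solid standard shows that the instrument is stable, but living algae fluoresce differently depending on their recent light exposure and condition. I'd work through these in order:

- Give every sample the same 15 to 20 minutes in darkness at the same temperature, with the animals removed, and use algae of a consistent culture age. Calculate clearance against animal-free controls from the same trial.
- Mix vessels before sampling and cuvettes just before reading, because settled cells look like grazing.
- Aim for 20 to 40% depletion, since small declines magnify reading errors. Subtract a filtered medium blank and confirm linearity with a dilution series.
- Standardise body length, prior feeding and starting food density, and allow 30 minutes of recovery after transfer. Keep vessel shape, fill depth and lighting fixed too.

The quickest way to locate the problem is to run six grazed vessels and three controls together, reading three aliquots from each and counting cells in the same samples. Disagreeing aliquots point to mixing or cuvette handling. Consistent rates from counts but scattered rates from fluorescence point to algal fluorescence or background. If both methods scatter together, the feeding really varies, so use more animals per vessel in proportionally more water. If everything is tight, look for differences between days in your cultures.

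Should live readings remain erratic, use extracted chlorophyll or cell counts.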